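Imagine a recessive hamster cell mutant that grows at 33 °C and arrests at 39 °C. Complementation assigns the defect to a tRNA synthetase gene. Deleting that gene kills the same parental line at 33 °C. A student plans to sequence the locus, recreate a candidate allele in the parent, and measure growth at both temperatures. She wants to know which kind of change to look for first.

**1. When can a search centered on missense changes overlook the cause of temperature sensitivity?**

It can do so when cells tolerate complete loss of a gene in the cool but need it in the warm. Mouse FM3A cells lacking DIAPH3 behave that way. Where such a loss is possible, truncations belong among the candidates, even in genes that appear unnecessary at 37 °C.

**2. Could the student's mutant be a null for this synthetase?**

No. Its own parent cannot live without the gene at 33 °C, and the mutant grows at that temperature. It must therefore retain some function. Even an apparent truncation would have to leave a working product.

**3. How should she proceed?**

She should follow the conventional route and favor missense or other partly functional alleles that the parent lacks. She should introduce the best candidate into parental cells at 33 °C, leaving no wild-type copy, and compare growth at 33 °C and 39 °C with and without wild-type cDNA.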